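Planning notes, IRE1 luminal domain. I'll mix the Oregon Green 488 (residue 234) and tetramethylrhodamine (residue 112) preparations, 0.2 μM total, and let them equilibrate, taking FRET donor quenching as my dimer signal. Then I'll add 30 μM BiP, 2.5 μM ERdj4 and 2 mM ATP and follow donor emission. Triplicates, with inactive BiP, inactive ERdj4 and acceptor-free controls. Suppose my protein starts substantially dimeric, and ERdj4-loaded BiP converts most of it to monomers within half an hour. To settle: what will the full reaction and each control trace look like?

During equilibration, each IRE1 molecule repeatedly leaves one partner and finds another, so some donors end up beside acceptors and are quenched. Donors paired with other donors contribute no such signal, which limits the amplitude without changing its direction.

Quenching could in principle arise without dimerisation. However, at no more than 0.2 μM, the acceptor has an absorbance of roughly 0.02 per centimetre at its peak and less at the donor wavelengths. That filtering is tiny and stays constant during the reaction. Unassociated molecules are on average about 200 nm apart, far beyond FRET range, and dye stacking is much too weak to pair them appreciably at this concentration. Quenching should therefore reflect protein association.

Once the chaperones arrive, ERdj4 binds IRE1 and stimulates BiP to hydrolyse ATP and clamp onto it, favouring monomers. Each monomer is eventually released after nucleotide exchange, then either pairs again or is recaptured, so staying monomeric requires continuing ATP turnover. Even at a rough 0.5 ATP per BiP per minute, half an hour consumes about 0.45 mM of the 2 mM supplied. The protein should still be largely monomeric when measured, although the signal could fall back over several hours.

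Bound BiP might also alter the donor's brightness directly. It would need to rival the loss of FRET to mislead, which is unlikely for a fairly insensitive dye such as Oregon Green, and the acceptor-free control would reveal it.

After any small dilution step, the full reaction should show donor emission rising over minutes and approaching a plateau by about 30 minutes, near but somewhat below the matched acceptor-free level. The inactive BiP and inactive ERdj4 traces should stay essentially flat at the quenched starting level. The acceptor-free trace should stay high and flat, because its dimers separate without any FRET to lose.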